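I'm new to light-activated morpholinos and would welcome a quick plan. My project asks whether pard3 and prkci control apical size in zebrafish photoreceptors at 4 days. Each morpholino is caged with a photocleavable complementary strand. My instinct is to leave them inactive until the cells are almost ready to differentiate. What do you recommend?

Waiting that long risks a misleading negative. Activation at about 42 hours post fertilization or later achieves little, though the evidence is informal and the reason unresolved. At 30 hours, it reduces the apical fraction by over half, at the price of roughly half the rods for pard3 and three quarters for prkci.

Use injected, unexposed siblings as controls, and verify protein loss by staining before accepting any lack of effect. Run each knockdown separately, with at least 20 minutes of UV at about 30 hours.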